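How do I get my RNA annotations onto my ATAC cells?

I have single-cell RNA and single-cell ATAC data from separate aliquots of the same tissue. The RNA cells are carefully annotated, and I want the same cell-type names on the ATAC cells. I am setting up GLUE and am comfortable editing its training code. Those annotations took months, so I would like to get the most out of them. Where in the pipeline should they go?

Bring them in after integration. Train GLUE unsupervised, then give each ATAC cell the commonest label among its 30 nearest RNA neighbors in the embedding.

The tempting edit is an RNA-label cross-entropy classifier on the latent layer. That usually fails to improve transfer, and in GLUE it tends to lower accuracy even for types present in both assays. Separating RNA types does not ensure that ATAC cells follow. A few methods benefit, so adopt supervision only if it beats the unmodified model on independently annotated ATAC cells by more than seed-to-seed variation.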